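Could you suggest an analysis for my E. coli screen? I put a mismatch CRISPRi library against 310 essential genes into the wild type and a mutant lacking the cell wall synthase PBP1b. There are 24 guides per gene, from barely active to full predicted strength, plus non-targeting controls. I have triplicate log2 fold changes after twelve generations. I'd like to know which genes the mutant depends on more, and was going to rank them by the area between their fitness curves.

Keep area, but add a second score. A gene that is already very sensitive bottoms out in both strains with most guides. Extra sensitivity then shows only with the weakest guides, and averaging dilutes it.

Fit fitness against strength without forcing curves through zero. For every gene, calculate both the area and f_mutant(0) − f_wildtype(0). Negative values mean greater dependence in the mutant. Bootstrap guides and replicates for 95% intervals, adjusting for false discoveries across both sets of tests. Report every gene that passes either test, and check that several weak guides support each intercept hit.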